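Ninety minutes of rest changes how gut organoid fragments take a low dose of interferon gamma. Dosed just after being broken up, fewer establish, while rested fragments tolerate it. The mechanism is unknown, but fresh injury makes the cytokine look like a growth inhibitor.

I also read that MC3T3-E1 bone precursor cells switch on a stress signal, Xbp1 splicing, for hours after replating. They look attached and healthy, yet give an inflated baseline. In both cases, getting cells ready changes them for a while, and a prompt experiment describes that temporary state. Now for my own job.

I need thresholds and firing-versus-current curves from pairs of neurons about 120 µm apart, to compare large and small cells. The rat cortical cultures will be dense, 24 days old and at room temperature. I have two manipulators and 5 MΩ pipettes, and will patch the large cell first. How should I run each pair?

My equivalent of fragmenting or replating is the arrival of the pipette, which squirts fluid at a membrane and dents it. What I couldn't guess from my reading is that the response travels. Approach and sealing start a calcium wave, and responding neighbours have thresholds about 2 mV lower a minute or two later. Patching the small cell could therefore make the large one look more excitable, and I would credit its size.

Bath solution in the pipette wouldn't prevent this, and input resistance won't reveal it, so I'll go by the clock. I'll approach with minimal pressure, note the second seal's time, and collect nothing from either cell for 10 minutes, including cell-attached spikes. Any further attempt restarts the wait. Then I'll log spontaneous activity and finally run the current steps.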